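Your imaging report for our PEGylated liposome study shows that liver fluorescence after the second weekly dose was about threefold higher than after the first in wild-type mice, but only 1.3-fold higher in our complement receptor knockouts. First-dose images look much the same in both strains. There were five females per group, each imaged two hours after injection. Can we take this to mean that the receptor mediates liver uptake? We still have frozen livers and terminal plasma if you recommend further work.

Not yet. The result suggests that the receptor contributes to the increase after repeat dosing, but it could act well upstream of the liver. My best bet is accelerated blood clearance: the first dose induces anti-PEG IgM, which binds the second dose, activates complement and drives Kupffer cell uptake. Your knockouts may simply make less antibody, particularly if they lack CR1/2, which supports B-cell responses. A direct uptake defect is more plausible if they lack CRIg or CR3. Similar first-dose images fit either explanation.

I'd use the stored material in this order:

- Measure anti-PEG IgM and IgG by ELISA on serial plasma dilutions, with naive plasma and PEG competition controls. Leave out Tween, which competes for these antibodies. If plasma was taken soon after dosing, liposomes may have depleted or masked the antibody, so low titres need caution.
- Stain liver sections for F4/80 or CLEC4F, IgM and C3 fragments, and compare these with the liposome signal. Image the label before using solvents or detergents, which can extract lipid dyes.
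- Measure fluorescence in plasma and weighed liver homogenates against standards spiked into matching blank material. Faster clearance should leave wild types with more in the liver and less in plasma.

Lower knockout titres would favour an antibody defect, whereas comparable titres with reduced Kupffer cell loading would favour a role in uptake.

The deciding experiment is to give naive mice of both strains the same pooled serum, collected from wild types five to seven days after one dose, followed by labelled liposomes. Include naive serum controls and image at two hours again. If uptake rises equally, the receptor is mainly needed to generate the antibody. If knockouts still lag, that supports a role in clearance itself.

With five per group, plot each animal and test the genotype by dose interaction on log-transformed signals, accounting for repeated imaging. If that holds, you can report that receptor deficiency attenuates the increase in liver accumulation on repeat dosing.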